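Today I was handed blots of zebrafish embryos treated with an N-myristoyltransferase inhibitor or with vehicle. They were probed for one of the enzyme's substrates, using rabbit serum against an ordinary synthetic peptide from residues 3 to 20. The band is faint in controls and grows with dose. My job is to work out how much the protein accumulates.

It may not accumulate at all. This kind of serum can nearly miss myristoylated protein, even on a denaturing blot with Gly2 outside its immunogen, so the drug could simply be making existing protein visible. That isn't established for every serum, so I'll test mine on dilutions of modified and unmodified standards verified by mass. Above all, I'll reprobe with an antibody to a distant epitope and take abundance from that. If its signal stays flat while the serum band climbs, I am probably watching the unmyristoylated share grow.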